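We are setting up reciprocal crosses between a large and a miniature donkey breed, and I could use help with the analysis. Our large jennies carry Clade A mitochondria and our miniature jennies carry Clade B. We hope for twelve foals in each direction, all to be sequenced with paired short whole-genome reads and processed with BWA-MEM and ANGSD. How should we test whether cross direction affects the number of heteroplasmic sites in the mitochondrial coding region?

A donkey's reads yield far more mixed sites when aligned to the other clade's mitochondrial reference than to its own, even with high depth and strict filters. In your design, cross direction determines clade. Putting every foal on the standard Clade B sequence would give the large jennies' foals an artificial excess that looks exactly like an effect of the cross.

Make an initial alignment to NC_001788. Remove duplicates and quality-failed reads, and retain properly paired primary alignments with mapping quality above 30. Call consensuses with minimum base quality 20 and depth 5, and assign the foals to clades on a coding-region tree.

Then comes the decisive step. Remap the Clade A foals to MK982180, holding every setting constant, and keep the Clade B foals on NC_001788. This largely removes the false difference. Count coding-region sites with a minor-base frequency of at least 0.15 in those alignments, and use those counts to test one cross direction against the other.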